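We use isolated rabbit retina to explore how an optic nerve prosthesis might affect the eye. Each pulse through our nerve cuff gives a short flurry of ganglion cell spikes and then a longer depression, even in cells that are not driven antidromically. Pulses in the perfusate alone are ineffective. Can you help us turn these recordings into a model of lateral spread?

A cuff activates axons en masse, which can engage retinal circuits and may also alter the cells' own excitability. Your observations fit either source. Before modeling spread, compare each phase in the same cells with and without 100 µM meclofenamic acid, a gap-junction blocker. Loss of the depression confirms that it took effect. If the flurry persists, fitting it as coupling would probably exaggerate spread, so allow for a transient excitability term. That mechanism is unproven and draws on scant salamander evidence, so let your rabbit recordings guide the model.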